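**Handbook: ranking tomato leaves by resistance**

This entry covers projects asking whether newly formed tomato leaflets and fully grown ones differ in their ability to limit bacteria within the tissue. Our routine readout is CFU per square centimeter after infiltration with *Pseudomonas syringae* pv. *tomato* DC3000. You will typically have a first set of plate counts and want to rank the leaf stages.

1. **Include an existing coronatine-deficient mutant beside its parent.** Wild-type DC3000 can conceal leaf-age differences in Arabidopsis, probably because coronatine restrains salicylic acid defenses. Equal counts in tomato could mislead similarly.
2. **Pilot both strains.** Results differ among laboratories, and virulent strains do not always hide age effects, so establish whether masking occurs here. The Arabidopsis conditions, OD600 0.0002 in 10 mM MgCl₂ for 48 hours, are a starting point.
3. **Sample both stages from each plant, and plate on day zero.** This keeps plant variation and uneven delivery from resembling resistance.
4. **Collect eight four-disc samples per stage and strain in each of three independent runs.** Counts are noisy, so adjust replication using the pilot.
5. **Subtract mature from young mean log₁₀ CFU/cm² for each strain.** Give confidence intervals and test the stage × strain interaction. A positive difference restricted to the mutant indicates mature-leaf resistance that the parent defeats.
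6. **Match the readout to the question.** For susceptibility to DC3000 itself, use wild-type counts, because suppression is part of that disease.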